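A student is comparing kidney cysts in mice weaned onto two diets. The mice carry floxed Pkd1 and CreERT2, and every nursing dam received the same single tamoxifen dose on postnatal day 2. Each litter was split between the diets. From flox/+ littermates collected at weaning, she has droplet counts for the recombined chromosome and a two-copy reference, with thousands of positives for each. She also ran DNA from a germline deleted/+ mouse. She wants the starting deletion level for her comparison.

Suppose a sample contains N genomes, each with one floxed allele, and a fraction f of those alleles has recombined. The reference contributes B = 2N copies. The recombined junction contributes J = kfN, where k is its relative detection efficiency. Thus J/B = kf/2.

In the germline standard, f equals 1, so its ratio S is k/2. Dividing removes k:

Percent deletion = 100 × (J/B)/S.

Can that starting level serve for both groups? It could not be assumed to if they had been induced at different ages, since measured kidney deletion after a maternal injection can drop tenfold or more between day 2 and the second week. Here, both groups were induced on day 2 by the same dams. Excised DNA circles, which can mislead an assay inside the floxed region, contribute to neither of her counts. Thousands of positives also keep counting error small.

She should therefore apply the formula, report deletion for each litter, and compare the diets within litters as usual. No age adjustment is needed.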